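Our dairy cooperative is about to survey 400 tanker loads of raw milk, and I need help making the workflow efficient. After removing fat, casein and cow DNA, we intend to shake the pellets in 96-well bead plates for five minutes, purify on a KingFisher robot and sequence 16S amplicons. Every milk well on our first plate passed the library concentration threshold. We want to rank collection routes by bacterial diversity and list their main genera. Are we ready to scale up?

Budget another 70 minutes per plate for pretreatment. Libraries can pass your threshold while under-representing staphylococci and streptococci, a tendency that persists with prolonged shaking. Shannon diversity drops as well, which could reorder your routes.

1. Incubate each pellet with lysozyme and 100 U mutanolysin for 30 minutes at 37 °C. Start with lysozyme at 25 µg/mL final, and confirm that your buffer suits the enzymes.
2. Dispense 10 µL proteinase K (12.5 mg/mL) per well. Allow 30 minutes at 55 °C, then 10 at 70 °C.
3. Shake with beads and purify, checking that the robot recovers enough from low-count loads.

Devote one plate to validation first. Include a whole-cell reference of known proportions, covering Staphylococcus, Streptococcus, Corynebacterium and Gram-negatives, with digested portions shaken either briefly and gently or for your full five minutes. Let fidelity to the reference decide, since the rougher programme may lose.

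Enzymes have not helped in every laboratory, so fill the remaining wells with treated and untreated tanker replicates. Remove the pretreatment only if composition and diversity agree within replicate noise.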